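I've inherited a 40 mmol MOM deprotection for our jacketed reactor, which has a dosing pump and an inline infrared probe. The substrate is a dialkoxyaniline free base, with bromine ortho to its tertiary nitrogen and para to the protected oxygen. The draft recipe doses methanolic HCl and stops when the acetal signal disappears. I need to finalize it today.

Precise stopping won't remove my real risk: this ring is rich enough that HCl could remove bromine or substitute chlorine. I want bromide as the counterion, so that any escaping halogen is Br₂ and can go back on.

I'll generate HBr by slowly pumping 12 mL of acetyl bromide into the substrate in 400 mL of dry methanol at −60 °C, watching the exotherm. After 30 minutes cold and about 12 hours at room temperature, I'll confirm conversion and evaporate to the hydrobromide. Precedent is slim, so I'll first check a vial-scale run for both impurities by LC-MS.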